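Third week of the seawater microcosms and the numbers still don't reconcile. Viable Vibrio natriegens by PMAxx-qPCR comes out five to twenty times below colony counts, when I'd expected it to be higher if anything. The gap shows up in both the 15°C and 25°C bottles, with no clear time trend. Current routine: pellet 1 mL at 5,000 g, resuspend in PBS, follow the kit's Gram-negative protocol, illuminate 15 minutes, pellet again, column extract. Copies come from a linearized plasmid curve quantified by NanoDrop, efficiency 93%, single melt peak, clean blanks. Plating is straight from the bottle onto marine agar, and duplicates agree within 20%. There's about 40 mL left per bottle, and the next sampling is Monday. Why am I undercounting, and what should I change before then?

My best bet is that PMAxx is entering live cells, because PBS osmotically stresses marine Vibrio and the Gram-negative enhancer can compound that. Next is poor recovery: starved cells shrink and pellet badly, and plasmid standards ignore extraction losses.

Before Monday, use 6 mL from one bottle to compare duplicates of your routine, your routine without dye or enhancer, and 25 µM PMAxx in sterile artificial seawater without enhancer. Don't substitute fresh culture, which may tolerate the enhancer better than stressed cells do. Plate alongside, and check that heat-killed culture is still suppressed in seawater.

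If omitting dye closes the gap, adopt the seawater version, trying 10 µM if it still reads low. If undyed counts are low too, spin at 12,000 g for 10 minutes or collect on 0.2 µm filters, and calibrate against counted cells extracted identically.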